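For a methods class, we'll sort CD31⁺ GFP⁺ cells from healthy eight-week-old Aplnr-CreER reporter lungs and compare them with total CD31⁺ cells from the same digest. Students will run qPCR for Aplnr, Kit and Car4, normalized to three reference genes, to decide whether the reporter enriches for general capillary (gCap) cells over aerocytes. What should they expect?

Unequal cell yields might seem a problem, but your reference genes correct for input.

A bulk measurement on a reporter-defined population does raise the question of what else is labeled. With this driver, arteries and veins account for about 4% of labeled cells in sections. Trouble follows when someone treats the sort as pure and assigns those vessels' transcripts to gCap cells.

Your students are asking only about enrichment, which is exactly what the reporter provides. In healthy lung it labels mostly gCap cells and leaves aerocytes almost entirely unlabeled. Expect much less Car4 in the GFP⁺ fraction, and somewhat more Aplnr and Kit. That rise may be modest, because gCap cells already make up much of lung endothelium. Run the usual CD31⁺ GFP⁺ sort on live singlets, and have the class describe it as gCap-enriched.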